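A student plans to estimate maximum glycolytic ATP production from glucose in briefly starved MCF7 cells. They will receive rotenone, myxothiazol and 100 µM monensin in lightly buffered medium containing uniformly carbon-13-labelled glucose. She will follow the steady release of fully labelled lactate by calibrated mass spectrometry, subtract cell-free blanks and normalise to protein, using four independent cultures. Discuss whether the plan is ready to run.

Model answer. One measured output is being translated into one pathway's activity. This exaggerates the activity if other sources contribute to that output, just as dye on contaminating vesicles exaggerates the labelling of virus-like particles measured in bulk. When this drug treatment is read by acidification, the concern is real: cells given no sugar can appear to have 15–18% of the glucose capacity.

Such an error needs a readout that cannot distinguish the target from other contributions. Here, the instrument identifies lactate made from the supplied glucose. Other acids and proton movements do not register as that compound, and lactate from previously stored glycogen would be unlabelled.

The plan can go ahead unchanged. Each glucose converted to two lactates yields two ATP, so she should take the slope of labelled lactate against time and report one ATP per lactate, per microgram of protein.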